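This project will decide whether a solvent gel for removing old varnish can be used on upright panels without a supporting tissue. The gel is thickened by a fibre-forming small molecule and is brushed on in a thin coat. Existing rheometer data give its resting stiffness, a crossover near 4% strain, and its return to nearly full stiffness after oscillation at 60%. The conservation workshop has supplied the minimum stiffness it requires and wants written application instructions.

The decision will rest on recovery after 700% strain. Brushing far exceeds 60%, and fibrillar gels that heal after moderate yielding can stay weak after severe deformation. G″ exceeding G′ establishes only that the gel flowed.

**Measurements.** At 1 Hz, we will record a stable G′₀ at a linear probe strain. We will then apply 100% to 700% in increments of 100%, each for 3 minutes followed by 30 minutes of probing. To separate amplitude from history, fresh samples will undergo three cycles at 100%, 700% or the strain giving half recovery. Cycles will comprise 10 minutes of breaking and 50 of recovery, extended throughout if G′ is still rising.

**Analysis.** We will report 100 × recovered G′ / G′₀ with each strain and duration. Poor recovery will require edge inspection and confirmation on roughened plates.

**Decision.** The instructions will specify tissue unless G′ after severe strain meets the workshop's minimum. Because the 700% limit has little evidence behind it, we will also check a brushed upright panel.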